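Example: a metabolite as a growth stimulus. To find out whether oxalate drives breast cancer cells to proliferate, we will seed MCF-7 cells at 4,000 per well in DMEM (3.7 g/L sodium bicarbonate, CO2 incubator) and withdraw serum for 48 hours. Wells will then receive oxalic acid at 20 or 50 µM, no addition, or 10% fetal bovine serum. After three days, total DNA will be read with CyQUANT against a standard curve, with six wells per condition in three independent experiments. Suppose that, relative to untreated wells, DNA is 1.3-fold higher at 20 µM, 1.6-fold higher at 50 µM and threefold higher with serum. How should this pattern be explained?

My first thought is that adding an acid could shift the pH. At 50 µM, oxalic acid releases 0.1 mM protons into about 44 mM bicarbonate. With the incubator holding CO2 constant, that lowers pH by roughly 0.001 unit. I would need something like a hundred times that shift before suspecting an effect on growth, so acidity cannot explain this.

Could the oxalate precipitate instead? DMEM contains about 1.8 mM calcium. Allowing for ionic strength and soluble complexes, I estimate that 20 µM is near calcium oxalate saturation and 50 µM is roughly twice it. Such mild supersaturation can persist, so I expect mostly dissolved oxalate, although a few crystals are possible. Even complete precipitation would remove under 3% of the calcium.

I also wonder whether the readout tracks growth faithfully. Starting from 4,000 cells, I would expect roughly 5,000 to 10,000 in untreated wells and 15,000 to 30,000 with serum, within CyQUANT's usual range. The serum response also shows that there is room above the oxalate readings. Better survival could contribute extra DNA, but to explain everything it would have to rescue nearly 40% of the cells, a heavy loss for MCF-7, which generally tolerates serum withdrawal fairly well.

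I would therefore read this as a dose-dependent growth stimulus from oxalate in serum-starved MCF-7 cells, most likely through increased proliferation. The gains of 30% and 60% amount to about 15% and 30% of the gain produced by serum. EdU incorporation would directly confirm increased entry into S phase.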